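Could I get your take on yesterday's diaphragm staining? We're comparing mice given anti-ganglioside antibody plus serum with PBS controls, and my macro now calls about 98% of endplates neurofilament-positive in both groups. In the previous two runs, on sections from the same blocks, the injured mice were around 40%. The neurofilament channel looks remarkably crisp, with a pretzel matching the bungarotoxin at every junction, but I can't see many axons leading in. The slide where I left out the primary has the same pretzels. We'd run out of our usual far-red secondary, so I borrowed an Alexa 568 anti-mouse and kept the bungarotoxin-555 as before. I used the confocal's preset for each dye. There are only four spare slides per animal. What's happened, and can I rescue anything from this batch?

Your neurofilament channel is almost certainly detecting bungarotoxin. Alexa 555 and 568 overlap too much for the presets to separate, which explains the pretzels without primary. Discard the 98% figures.

You may be able to rescue the slides. Soak off the coverslips in PBS, reapply the neurofilament primary and detect with Alexa 647 anti-mouse, or 488 if free. Try one control and one injured slide first, alongside your no-primary slide, which should show no pretzels in the new channel. Bound secondary may weaken the restain, and residual 568 will contaminate the bungarotoxin mask, so check the macro's outlines.

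Spectral unmixing needs fresh acquisition with single-dye references, and I wouldn't trust it for scoring. If restaining disappoints, use one spare per animal with your usual far-red secondary.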